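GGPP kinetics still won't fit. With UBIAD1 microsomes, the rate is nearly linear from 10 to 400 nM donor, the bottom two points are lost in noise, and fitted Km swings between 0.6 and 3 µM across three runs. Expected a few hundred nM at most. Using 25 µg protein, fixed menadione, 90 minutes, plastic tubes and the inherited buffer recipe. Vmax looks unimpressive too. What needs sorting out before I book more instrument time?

Your range never approaches saturation, so neither Km nor Vmax is constrained. I suspect the buffer is inhibitory or available GGPP is well below what you add.

1. Check the buffer for millimolar magnesium, which helps microsomal UBIAD1 use shorter donors but can suppress the GGPP reaction. Preparations differ, so compare 0, 0.1 and 1 mM added magnesium with your recipe, and pH 7 with 8.5.
2. Microsomal phosphatases may consume donor over 90 minutes. Try 15, 30 and 90 minutes with 10 and 25 µg protein, and stay within the linear range.
3. GGPP sticks to plastic. Compare low-binding tubes, adding donor last.

Test these in one small run at 200 nM, with fresh DTT to keep menadione reduced. Then span 50 nM to 10 µM, concentrating extracts for the lowest points. If Km stays high but reproducible, report it as apparent. If Vmax stays low, titrate menadione.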